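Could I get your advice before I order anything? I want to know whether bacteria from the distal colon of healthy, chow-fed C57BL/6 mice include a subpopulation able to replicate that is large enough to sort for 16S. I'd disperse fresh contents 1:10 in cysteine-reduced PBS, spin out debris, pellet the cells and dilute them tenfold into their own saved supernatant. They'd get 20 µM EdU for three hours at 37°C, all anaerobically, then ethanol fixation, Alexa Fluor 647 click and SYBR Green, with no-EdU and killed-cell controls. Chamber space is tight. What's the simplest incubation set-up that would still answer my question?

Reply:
The set-up depends on what you could conclude if almost nothing lit up, since a clear positive would be easy to interpret. Oxygen damage could give you a blank, but fresh material, cysteine and anaerobic handling cover that reasonably well. Your no-EdU and killed-cell controls deal with dye sticking to cells or debris, although neither can explain a missing signal.

Some gut bacteria lack the uptake or thymidine kinase activity needed to incorporate EdU, and some will admit the click reagents poorly. You will miss those taxa, which limits what you can say about the unlabelled fraction. However, you only need a sortable subset. With so many cells available, even one percent labelling could supply enough for 16S.

The incubation liquid concerns me more. Distal colon contents have already lost most of their readily usable nutrients to the host and to fermentation upstream. You then dilute what remains tenfold and spin out the fibre and mucus particles on which many cells feed. Diluting the cells gives each a larger share, but doesn't restore the concentration or the continuing supply. Healthy bacteria might finish existing rounds of replication during handling and start few new ones in three hours. That would look just like a community with little ability to replicate. The supernatant might suffice, but I wouldn't stake your only condition on it.

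Because you are asking about ability, you can feed them. I would run one condition, in small capped tubes, with your saved supernatant supplemented with pre-reduced sugars, such as glucose, maltose and cellobiose at about 0.2% in total, plus casamino acids, vitamins and haemin. This avoids rich broth, whose thymidine can compete with EdU. Keep your dose, timing and both controls in that same mixture, making three tubes per sample in one rack. I think this is considerably more likely to give you a sortable population. Just describe the sequences as bacteria able to replicate when fed, since their proportions may differ from those dividing in the mouse.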